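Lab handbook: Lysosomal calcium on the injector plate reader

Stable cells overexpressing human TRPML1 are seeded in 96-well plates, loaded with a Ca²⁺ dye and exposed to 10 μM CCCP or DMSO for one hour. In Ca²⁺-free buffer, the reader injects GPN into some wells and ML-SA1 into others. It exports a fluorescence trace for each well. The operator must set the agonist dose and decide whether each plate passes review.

Rejecting a plate because GPN fell while ML-SA1 rose would discard the expected result.

1. Choose a submaximal ML-SA1 dose, because saturation can hide an increase.
2. Calculate CCCP/DMSO ratios of baseline-subtracted peaks for each probe. GPN approximates store content, whereas ML-SA1 also reflects channel opening.
3. Accept a GPN ratio below one alongside an ML-SA1 ratio above one if routine checks pass. Oxidant-sensitized gating can outweigh partial depletion, even in overexpressing cells.
4. Log that pattern as suggesting tonic TRPML1 activity, since the reader does not measure leak directly.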